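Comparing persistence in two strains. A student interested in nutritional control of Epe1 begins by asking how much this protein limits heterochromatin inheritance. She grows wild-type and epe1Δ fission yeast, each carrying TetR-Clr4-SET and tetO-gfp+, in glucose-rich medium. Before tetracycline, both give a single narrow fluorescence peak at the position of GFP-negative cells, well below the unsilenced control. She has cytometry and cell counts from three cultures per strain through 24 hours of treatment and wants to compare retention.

A release assay measures memory when the cultures start comparably silenced. Trouble arises when Epe1 is lowered through git3Δ or glucose restriction, which can weaken this reporter's initial silencing even as spreading increases at a native boundary. Later off fractions then mix starting state with inheritance, and normalization cannot separate them.

Here, both untreated peaks coincide with the GFP-negative control. Initial silencing is intact, so the standard analysis applies.

1. Apply the same single-cell gating and instrument settings throughout. Place the off threshold at the 99th percentile of GFP-negative cells, and keep it fixed for both strains.
2. For each culture, record the fraction below this threshold immediately before tetracycline and at every later sampling time.
3. Calculate retention as the off fraction at that time divided by the initial off fraction of the same culture. Because nearly all cells begin inside the gate, the denominator is large and stable.
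4. Calculate elapsed doublings as log2(final cell density / initial cell density), correcting for any dilutions made to keep the cultures growing.
5. Plot retention against hours and against doublings. The second plot shows whether an apparent advantage could simply reflect fewer divisions.
6. Summarize the three cultures per strain with a mean and a measure of variation. The cultures are the replicates, however many cells were recorded from each. Show representative histograms beside the curves.

Wild-type cells should brighten over the day, whereas epe1Δ cells should remain mostly off. If the student sees this separation at equal numbers of doublings, she can conclude that removing Epe1 improves inheritance of silencing at this reporter.

She has no need to presort the cultures or add a boundary reporter to answer her question. She should report the retention curves directly, with the matching untreated histograms as the first panel of the figure.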